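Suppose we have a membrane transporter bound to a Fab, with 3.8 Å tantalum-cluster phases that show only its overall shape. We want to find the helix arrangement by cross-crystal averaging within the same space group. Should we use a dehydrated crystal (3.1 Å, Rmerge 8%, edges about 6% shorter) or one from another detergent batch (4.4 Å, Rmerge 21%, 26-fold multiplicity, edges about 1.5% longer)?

Best answer: Before comparing data quality, ask how far each specimen has been pushed from the one you are trying to see. Combining images cancels noise only where the underlying structure is shared. Where linked pieces have taken up new angles, it cancels signal too.

Your complex could flex at the Fab elbow or between the transporter's helical bundles, and the dehydrated lattice gives it about a sixth less room. One operator might fit the Fab while blurring the very helices you want, making them seem mobile. I'm borrowing from thin experience with multidomain proteins, where hinging is the probable culprit, so treat this as something to check.

Start with the second crystal, because its cell is closer. Its Rmerge is swollen by multiplicity, and 21%/√25 gives an Rpim of about 4%. Confirm that the outer-shell I/σ is sound, make a mask around tentative helices after density modification, and refine from a near-identity operator. You should see longer, better connected rods if it is working.

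Next, divide the improved density into transporter, variable and constant regions, and search with each separately in the 3.1 Å data by molecular replacement. Changed angles between the solutions would confirm flexing. If one piece searches badly, suspect another hinge within it. Use the combined placements to phase the dehydrated crystal.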